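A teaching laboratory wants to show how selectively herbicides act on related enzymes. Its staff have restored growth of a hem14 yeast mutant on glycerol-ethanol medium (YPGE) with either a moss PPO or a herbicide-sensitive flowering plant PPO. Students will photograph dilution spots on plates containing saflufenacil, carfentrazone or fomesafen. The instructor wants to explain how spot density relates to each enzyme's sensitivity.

Choose each compound's pH and concentration by finding what nearly stops the sensitive strain. The reason follows from how a spot forms.

Growth on YPGE requires PPO activity, which depends on both the enzyme's sensitivity and the inhibitor concentration reaching it. That concentration need not equal what is in the agar, and effective plate doses can be 200–600 times the enzyme IC50. Dosing near the IC50 can therefore make different enzymes look identical.

For a weak acid, entry probably follows the uncharged fraction. The ratio of charged to uncharged molecules is 10^(pH − pKa), so that fraction is 1/(1 + 10^(pH − pKa)). Saflufenacil's pKa of 4.4 gives about 96% at pH 3, 20% at pH 5 and 2.5% at pH 6. Carfentrazone, however, is more active at pH 6 than at pH 3, which the equation does not predict. The procedure must therefore be empirical.

1. Autoclave and cool YPGE before adjusting portions to pH 3 and pH 6.
2. Using 100 mM stocks in DMSO, center saflufenacil on 500 µM at pH 3 and carfentrazone on 100 µM at pH 6. Confirm that both stay dissolved, and record carfentrazone's form, ester or acid.
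3. Match herbicide-free plates for pH and DMSO, which is 0.5% and 0.1% at those doses. Require growth from both complemented strains and none from an empty-vector strain.
4. Vary doses twofold at both pH values, selecting for each compound a condition that almost abolishes the sensitive strain's growth. The central values have only narrow, qualitative support.
5. Compare the moss strain with the sensitive one there, scoring about four biological replicates relative to their matched plates.

If the sensitive strain never stops, spot density says nothing about selectivity. This can happen at both pH values with fomesafen, despite its potency, and calls for an enzyme assay. Because delivery can differ among compounds, plate doses cannot rank their potency either.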